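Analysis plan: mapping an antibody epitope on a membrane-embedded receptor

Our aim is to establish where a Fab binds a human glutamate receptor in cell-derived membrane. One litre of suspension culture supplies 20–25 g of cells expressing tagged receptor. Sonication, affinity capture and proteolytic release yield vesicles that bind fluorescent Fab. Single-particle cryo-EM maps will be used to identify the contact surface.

The key preparative decision is to pass the released vesicles through a sizing column and image the excluded fraction. Affinity washing alone can leave images too noisy to analyse, probably owing to small proteins, protease and debris. These enter the column beads while vesicles travel ahead. Ultrafiltration cannot reliably do the same job, as it retains all species above the membrane cutoff.

**Capture.** Cells are sonicated in 50 mM HEPES pH 7.4 containing 300 mM KCl, with all handling at 4 °C. The lysate is cleared (12,000g, 15 minutes), filtered (0.8 µm) and run through Q-Sepharose (10 ml). Unbound material is applied to affinity resin in 0.5 mM fluorinated fos-choline-8, below its critical micelle concentration of about 3 mM. Extensive washing precedes protease release, and Fab is then added.

**Size exclusion.** The sample is concentrated to 0.5 ml on 100 kDa regenerated cellulose and centrifuged (10,000g, 2 minutes). After a control portion is withdrawn, it is loaded on a Superose 6 Increase 10/300 equilibrated with elution buffer. The void peak, normally at 8.5–9 ml, is pooled. Recovery is uncertain, so later fractions are saved in case they hold the smallest vesicles.

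**Vitrification.** A 0.5 ml, 100 kDa device brings the pool to approximately 30 µl, which goes on ice for immediate freezing. R1.2/1.3 holey carbon grids are glow-discharged (15 mA, 30 seconds). A 2.5 µl drop rests for 5 seconds at 4 °C and 100% humidity before blotting and plunging into liquid ethane. Screening determines the blot time (2–5 seconds) and whether ultrathin continuous carbon helps.

**Assessment.** The expected improvement rests on limited qualitative evidence, and the settings are not proven optima. Control and pooled material will be judged on contrast, spread and class averages at equivalent vesicle concentration and ice thickness. Only equally good control images would justify dropping the column. A dominant void peak would not, because scattering inflates vesicle absorbance.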